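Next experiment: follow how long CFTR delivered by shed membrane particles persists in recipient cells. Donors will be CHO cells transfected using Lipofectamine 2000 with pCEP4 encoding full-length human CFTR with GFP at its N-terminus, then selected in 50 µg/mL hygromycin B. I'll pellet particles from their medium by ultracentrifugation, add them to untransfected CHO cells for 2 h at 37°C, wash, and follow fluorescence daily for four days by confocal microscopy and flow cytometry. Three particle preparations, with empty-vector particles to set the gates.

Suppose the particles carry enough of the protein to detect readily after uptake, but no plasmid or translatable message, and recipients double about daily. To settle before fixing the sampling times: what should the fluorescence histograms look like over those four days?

Let's follow the GFP-CFTR. Donors make it, some leaves in particles, we pellet those, and recipients take up a share in two hours. After washing, we have a fixed stock, because there is no plasmid or message to replenish it. Each division splits that stock between daughters, so dilution alone leaves about 50%, 25%, 12% and 6% of the starting signal per cell on days one to four, after background subtraction.

Where else can it go? Protein that joins recipient membranes is eventually internalised and degraded, while particles sent to lysosomes lose fluorescence through acid quenching and proteolysis. If we take a rough fluorescence half-life of one day, turnover plus division leaves 25% on day one and 6% on day two. That shortens our useful window without changing the direction of the shift.

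Might the tag leave us following a nonfunctional channel? N-terminal GFP is generally compatible with CFTR trafficking and conductance, and our question concerns persistence. We would need a functional assay only to claim restored chloride transport.

So we expect a broad histogram shifted to the right of the empty-vector control just after washing, which then slides steadily left until it merges with autofluorescence. On a logarithmic axis, it should move by at least a twofold step daily while well above background. Uneven uptake and inheritance may leave a tail, but we should see neither distinct generation peaks nor a stable or brightening subpopulation. The percentage positive will fall as cells cross the gate, even while they retain some protein. We should sample immediately after washing, at about 6 and 12 hours, and then daily, expecting days three and four to be near background. Multiplying background-subtracted mean fluorescence by the fold increase in cell number will show how much loss exceeds dilution.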